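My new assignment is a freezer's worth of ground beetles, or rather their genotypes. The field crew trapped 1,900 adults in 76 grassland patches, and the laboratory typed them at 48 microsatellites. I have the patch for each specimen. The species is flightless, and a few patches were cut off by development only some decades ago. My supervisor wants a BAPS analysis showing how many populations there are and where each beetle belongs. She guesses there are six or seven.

I should cluster the patches first and refuse any individual-level answer that scores worse. Recently isolated patches are likely to be small and barely differentiated, just the sort that a search through 1,900 beetles can lose. Setting the maximum K to 20 sounds generous, but it also forces a coarse opening partition. Rerunning from equally coarse beginnings could reproduce one mistake all week.

First, I'll treat each patch as a group and do ten runs with K at 30. Arranging 76 units is a far smaller problem. The highest log marginal likelihood, or logML, becomes my target.

Second, I'll run the beetles individually, several times, without altering the specimens, loci or likelihood model. The patch solution is one of the arrangements open to this search, and logML is computed exactly, so I can compare the numbers directly. With a uniform prior, exp(logML_A − logML_B) gives the odds favouring A over B.

Third, I'll push K through 100, 300, 500 and 800, with replicates scripted across our machines. I need to see both that the target has been met and that further increases bring no gain. If the curve flattens short of the target, I keep going. These numbers have only slim backing, from BAPS 5, and my own curve will show what this dataset needs.

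Fourth, I'll find out whether our installation accepts a starting partition. If so, I'll give it the patch solution and let individual beetles move, which might get there with K still at 30.

Finally, I'll take the overall winner and cross-tabulate assignments from both routes before any admixture work. My supervisor gets the ceilings and both sets of scores.

If patches turn out to be thoroughly mixed, the target will be too easy and I'll lean on raising K. Even a winning score may not be the global best, and any tiny cluster needs checking in case a trap caught siblings.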